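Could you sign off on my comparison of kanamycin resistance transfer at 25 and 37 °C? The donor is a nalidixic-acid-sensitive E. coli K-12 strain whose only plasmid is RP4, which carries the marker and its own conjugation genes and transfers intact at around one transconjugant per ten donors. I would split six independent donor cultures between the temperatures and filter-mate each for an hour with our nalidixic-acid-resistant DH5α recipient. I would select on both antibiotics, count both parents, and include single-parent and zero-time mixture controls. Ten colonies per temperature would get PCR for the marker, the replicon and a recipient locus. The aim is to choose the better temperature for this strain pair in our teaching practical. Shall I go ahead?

Your comparison rests on colonies from the double-antibiotic plates representing transfer during the hour at the assigned temperature, so I tried to see how they could arise otherwise.

The best candidate is mating after plating. RP4 is known to transfer very well on solid surfaces, and if the parents kept mating on the selective agar, both temperatures would gain colonies and any difference would shrink. However, nalidixic acid rapidly interferes with DNA synthesis and transfer in sensitive donors. At around one transconjugant per ten donors, you will also be counting high dilutions, where the parents seldom touch. Your zero-time mixture measures this background directly, so that explanation does not hold up as a hidden problem.

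Donors could instead mutate to nalidixic acid resistance and pass for transconjugants. Such mutants are ordinarily many orders of magnitude rarer than your transfer frequency, even allowing for a large fall at 25 °C. The donor-only plates and the recipient-locus PCR would reveal them anyway. Movement of the marker without its plasmid is similarly unconvincing, since RP4 is the only plasmid present, transfers intact and will be checked through its replicon.

Temperature will also affect growth, so some of any advantage at 37 °C could come from transconjugants dividing or passing the plasmid on. One hour leaves limited time for that, and counting both parents will show major differences in growth or survival. It would matter more if you wanted an intrinsic transfer rate. For a practical, you want the condition that reliably gives students transconjugants after an hour, which is exactly what you are measuring. Splitting each of six independent cultures also keeps differences between donor cultures out of the temperature comparison.

I would expect 37 °C to do better, from the general behaviour of RP4 in E. coli, although a near tie would be useful too because you could then choose on convenience. I am confident that the design will support your choice, and I am happy to sign it off. Go ahead as written.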